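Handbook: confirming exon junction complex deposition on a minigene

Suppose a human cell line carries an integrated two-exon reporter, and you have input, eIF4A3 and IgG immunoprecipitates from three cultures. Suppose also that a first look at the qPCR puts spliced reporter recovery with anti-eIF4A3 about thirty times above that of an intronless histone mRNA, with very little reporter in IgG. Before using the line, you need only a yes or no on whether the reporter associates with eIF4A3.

Use the ordinary comparison with the histone mRNA. Intronless references cause trouble when the size of an enrichment matters or a target lies near background. As a class they crosslink to eIF4A3 above control levels in human cells, and an enriched reference pulls the ratio down. Here the question is yes or no, and the reporter is already far ahead. Any binding to the histone message only makes a positive answer conservative.

1. Confirm that the reporter primers detect the spliced product and that reactions without reverse transcriptase are clean. The conclusion concerns spliced RNA, so DNA must not supply the signal.

2. Check that both amplicons amplify at close to 100% efficiency. The calculation assumes a doubling in each cycle.

3. Calculate percent input for each RNA as 100 × f × 2^(Cq_input − Cq_IP), where IP denotes the immunoprecipitate and f is input volume divided by the lysate volume used for it. This removes differences in expression.

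4. Divide reporter recovery by histone recovery within each culture. Keeping the cultures separate shows whether one preparation accounts for the margin.

5. Enter the IgG recoveries alongside. The low reporter value argues against simple sticking to beads. Glance at the histone value too, because intronless RNAs look bound in some labs and negative in others, and anyone later wanting an exact enrichment will need that comparison. Neither outcome would reverse this call.

6. Label the result as enrichment relative to the histone mRNA, so that readers know what the denominator was.

There is no need to find another reference or repeat the experiment with a different background. With the routine checks passed and the margin present in each culture, record the reporter as associated with eIF4A3 and put the line into use.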